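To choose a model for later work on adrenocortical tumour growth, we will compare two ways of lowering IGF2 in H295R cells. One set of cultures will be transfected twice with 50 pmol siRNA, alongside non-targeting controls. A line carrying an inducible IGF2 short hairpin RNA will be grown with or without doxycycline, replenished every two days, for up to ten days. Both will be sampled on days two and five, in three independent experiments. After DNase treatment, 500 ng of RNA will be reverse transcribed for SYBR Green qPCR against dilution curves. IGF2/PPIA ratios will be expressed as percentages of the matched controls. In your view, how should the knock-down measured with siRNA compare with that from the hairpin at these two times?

I first wonder whether PPIA cancels in these ratios. Transfection stress is shared with the non-targeting control, but doxycycline and the consequences of losing IGF2 are not shared with their controls. Still, PPIA is an abundant, usually stable transcript, and even a 30% fall would only turn a true 90% knock-down into an apparent 86%. It would take a severalfold shift to mislead me badly, which is unlikely and would show in the raw Ct values from equal RNA inputs.

The baselines also differ, because uninduced cells may leak some hairpin. That would understate depletion relative to parental cells, but a reasonably tight system should still give a fair measure of what induction achieves.

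Then I think about timing. The siRNA acts quickly but only in transfected cells, whereas the hairpin must be induced and processed but is continuously supplied. Two transfections and the slow division of H295R should limit siRNA dilution over five days.

I expect substantial knock-down with both, with siRNA similar or somewhat ahead on day two, and the hairpin similar or ahead on day five as the siRNA plateaus or begins to fade. The exact ranking depends on sequence potency and delivery, which this qPCR should measure fairly. Given comparable depth, I would choose the hairpin for longer growth studies.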